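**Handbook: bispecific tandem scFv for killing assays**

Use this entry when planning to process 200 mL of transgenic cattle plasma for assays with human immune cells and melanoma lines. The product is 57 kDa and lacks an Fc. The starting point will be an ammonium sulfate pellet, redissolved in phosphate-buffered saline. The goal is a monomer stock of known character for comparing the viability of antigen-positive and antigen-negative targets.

1. Capture on Protein L and elute with acid. Expect bovine IgG, albumin–product complexes and kappa chain, whatever binding charts say.
2. Neutralize and exchange into phosphate-buffered saline, pH 7.2, ready for the next column.
3. Pass over Protein G and **keep the flow-through**, because most IgG binds while the product passes.
4. Collect monomer from Superdex 200 to reduce albumin. A roughly 50 kDa kappa species remains, even within a single peak.
5. Although kappa chain's effect on potency isn't established, this fraction directs antigen-specific killing, so use it and record the impurity.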